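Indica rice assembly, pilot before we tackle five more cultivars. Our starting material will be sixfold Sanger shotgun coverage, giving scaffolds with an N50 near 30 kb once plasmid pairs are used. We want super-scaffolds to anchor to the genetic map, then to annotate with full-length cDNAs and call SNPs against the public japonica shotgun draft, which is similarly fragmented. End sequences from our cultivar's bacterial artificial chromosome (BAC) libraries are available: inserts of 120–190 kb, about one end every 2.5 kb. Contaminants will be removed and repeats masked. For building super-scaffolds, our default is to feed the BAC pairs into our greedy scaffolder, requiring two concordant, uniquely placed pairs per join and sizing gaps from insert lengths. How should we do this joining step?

Your BAC coverage is ample. One end every 2.5 kb means one clone per 5 kb, or roughly thirtyfold physical coverage. Masking and requiring two unique, concordant pairs should also suppress joins caused by repeats or chimeric clones.

The relative lengths are more troubling. Your inserts are four to six times your scaffold N50, so a pair will usually skip several scaffolds, and two adjacent 30 kb scaffolds cannot be linked directly at all. A 30 kb scaffold carries about twelve ends, six pointing each way, whose mates scatter across about 100 kb. That leaves only one or two links per partner before masking, so chance will largely determine which joins pass.

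A greedy scaffolder could then join the first scaffold to the sixth and the second to the seventh, building interleaved chains whose gaps contain each other's sequence. Every link could be correct while the assembly is inflated and cannot be laid out linearly on the map. Requiring more pairs would not fix this, and a 70 kb spread in insert size makes ordering small neighbours uncertain even with a global solver.

You therefore need shorter-range links first, and the japonica draft can supply them. Although it is equally fragmented, its breaks should often fall in different places, except at shared repeats. The risk is importing japonica's arrangement where indica differs, which your own BAC pairs can test at larger scales.

I would align the drafts through unique sequence and use overlapping japonica scaffolds to order and orient neighbouring indica scaffolds. Then apply your two-pair BAC rule to the longer units, allowing leftover scaffolds into gaps, and anchor to the map. Reject any japonica-guided join that your BAC pairs or map contradict, and keep japonica bases out of the assembly so that your SNP calls still compare independent sequences.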